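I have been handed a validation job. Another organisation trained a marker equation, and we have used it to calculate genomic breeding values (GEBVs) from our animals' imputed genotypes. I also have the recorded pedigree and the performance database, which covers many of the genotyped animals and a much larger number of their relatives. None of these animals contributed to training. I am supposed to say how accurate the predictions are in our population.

What I need is the genetic correlation between GEBV and trait, which bivariate REML with pedigree relationships will give me: their additive covariance divided by the product of their additive standard deviations.

Does the GEBV need a residual? My instinct says no, since it only adds up allele effects. But those alleles were imputed, and the parents were written down by people. Any mismatch with the pedigree has to go somewhere, and it could amount to half the variance. Calling it all genetic should multiply my correlation by roughly the square root of the GEBV's heritability. A wrong sire also disturbs an animal's GEBV and phenotype together, so ignoring a positive residual covariance could push the answer upward. I cannot count on those effects cancelling.

I'll fit the GEBV alone first and investigate identities, parentage and imputation if its heritability falls clearly short of one. In the joint fit, I'll estimate both residual variances and, because the records overlap, their covariance. My reasoning about bias is theoretical, so I'll also see how far a constrained fit moves the answer. I'll report accuracy and GEBV heritability, each with its standard error.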